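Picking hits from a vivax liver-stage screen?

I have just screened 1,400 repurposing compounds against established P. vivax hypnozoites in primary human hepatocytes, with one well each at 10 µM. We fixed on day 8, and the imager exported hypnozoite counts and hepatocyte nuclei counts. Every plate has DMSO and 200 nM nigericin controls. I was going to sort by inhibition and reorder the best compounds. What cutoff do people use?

Use about 75% inhibition for nontoxic wells, with inhibition calculated as 100 × (DMSO − test)/(DMSO − nigericin). Then make a second list of every compound that cost roughly 20% or more of the host nuclei, whatever its parasite count.

That second list matters because a damaged hypnozoite is counted until it is cleared, and clearance seems to need a healthy hepatocyte. Toxic doses often leave the parasites in place. Something active at 1 µM and toxic at 5 µM can therefore land at the bottom of your ranking.

Retest the second list at 1 and 0.1 µM. Expect most to be nonselective. Take anything that now works, plus your clean hits, through twelve threefold dilutions from 50 µM in duplicate, counting nuclei again. Believe only reproducible inhibition at doses that spare the nuclei, since even 15–20% host loss can lower parasite counts nonspecifically.

This rebound comes from one platform and its mechanism is unproven. Nobody can promise how many compounds you will recover, so track that as you go.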